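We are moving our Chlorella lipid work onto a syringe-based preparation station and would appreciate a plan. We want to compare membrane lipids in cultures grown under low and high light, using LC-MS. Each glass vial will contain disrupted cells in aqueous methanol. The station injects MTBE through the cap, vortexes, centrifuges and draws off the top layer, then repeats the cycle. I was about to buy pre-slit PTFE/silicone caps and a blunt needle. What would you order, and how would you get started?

Order plain PTFE discs with nothing behind them, together with a conical, side-port needle (point style 5).

Assume that your solvent will reach every layer of a pierced closure. Repeated entries split a PTFE facing, and swirling MTBE then pulls polysiloxanes out of the silicone, which can suppress your algal lipid signals. Pre-slit caps probably behave similarly, because the slit already exposes the backing. Removing the elastomer should reduce those peaks by around two orders of magnitude. The needle matters because a blunt tip sometimes cuts a core from the disc, blocking the syringe or dropping debris into the sample.

The discs work even though they do not reseal. Spike in labeled standards before extraction, keep waiting vials around 4°C, and avoid delays or storage under pierced discs. Keep both extraction rounds, since the second recovers more phospholipid.

Suppliers differ, so begin with cell-free vials taken through the entire cycle, and examine them for a ladder of ions 74.019 Da apart. Check for leaks and fragments, and weigh pierced vials before and after your longest queue. Then establish recovery, linearity, precision and carryover with your algae.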